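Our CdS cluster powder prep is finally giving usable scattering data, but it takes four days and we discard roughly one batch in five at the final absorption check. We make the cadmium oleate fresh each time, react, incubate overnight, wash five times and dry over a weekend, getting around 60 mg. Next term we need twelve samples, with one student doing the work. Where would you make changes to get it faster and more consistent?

I'd start with one large batch of cadmium oleate for all twelve samples plus repeats, stored dry under nitrogen and proven in one trial reaction. That saves time and removes a likely source of variation.

- Split a batch to compare two, three and five washes, since washing can strip ligands and turn oleate-capped clusters into quantum dots. Keep the fewest that give equivalent absorption and scattering.
- Try overnight vacuum drying at room temperature, checking for constant mass.
- Check absorption after incubation and each wash, to catch failures early. If a red tail keeps appearing, try cadmium phenylacetate, whose clusters can survive washing better. This varies between labs, so test one batch.
- Fix the incubation, drying and storage temperatures, since even powders can switch isomer. Run three batches in parallel at your present scale.

That should bring each round to two or three days. Plan on five rounds to cover rejects, and keep a good batch and its original spectrum as your reference.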